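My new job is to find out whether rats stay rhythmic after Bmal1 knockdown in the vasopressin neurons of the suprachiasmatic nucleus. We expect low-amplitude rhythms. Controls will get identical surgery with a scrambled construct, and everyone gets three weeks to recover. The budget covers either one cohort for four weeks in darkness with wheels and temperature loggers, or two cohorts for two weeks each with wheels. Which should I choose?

Surgical damage is the obvious objection, but the controls undergo the same operation.

What bothers me is letting one behavior, briefly observed, speak for a feeble oscillator. A rhythm with little margin can drop below detection in one output while surviving in another, and extra animals can't reveal something that begins after recording ends.

The two short cohorts could thus give me a precise overestimate of persistence. And if running did fall apart, I might declare the whole rat arrhythmic with nothing else to consult.

Mice lacking Bmal1 in these neurons usually retain weak home-cage rhythms, yet most can lose wheel rhythms after 10–20 days in darkness. I therefore shouldn't expect a wheel to prop up a poor clock. The cause is unknown and even the mouse results differ between labs, so in rats this is only a suspicion to test.

I'll take the single long cohort. For each rat, I'll run chi-square periodograms on the first and last ten days of both readouts, making sure that controls pass and that there is enough running to score. If running alone loses its rhythm, I'll report a probable output-specific defect.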